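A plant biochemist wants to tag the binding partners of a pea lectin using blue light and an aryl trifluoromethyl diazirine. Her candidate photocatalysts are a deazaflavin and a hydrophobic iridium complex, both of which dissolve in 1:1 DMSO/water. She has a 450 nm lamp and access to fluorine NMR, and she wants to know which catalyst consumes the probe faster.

The deazaflavin should be measured in buffer, with only the DMSO that its stocks bring along. Under light it oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so the mixture that dissolves its competitor understates its activity.

Combine 980 µL of phosphate-buffered saline, pH 7.4, with 10 µL each of 10 mM diazirine and 1 mM deazaflavin in DMSO. Prepare the iridium at the same concentrations in 1:1 DMSO/water. Sparge sealed vials with argon for 10 minutes, since oxygen competes for the excited catalyst, and illuminate for 1, 2, 5 or 15 minutes. The early times separate catalysts that both eventually finish.

Add 100 µM 4-(trifluoromethyl)benzoic acid and record ¹⁹F spectra. Percentage conversion is 100 × (1 − R/R₀), where R is the diazirine-to-standard integral ratio and R₀ is its value in a dark control.

The resulting 2% DMSO is tolerated, but no upper limit is established, so ideally test both catalysts in both media. Give most weight to buffer, and confirm the choice by labelling the lectin under air.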